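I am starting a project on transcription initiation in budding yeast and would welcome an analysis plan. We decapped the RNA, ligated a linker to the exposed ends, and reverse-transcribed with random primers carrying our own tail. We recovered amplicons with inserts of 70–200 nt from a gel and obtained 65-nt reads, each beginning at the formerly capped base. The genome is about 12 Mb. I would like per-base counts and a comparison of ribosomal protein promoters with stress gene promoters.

Your first job is to measure the insert lengths, because the gel does not enforce that 70-nt boundary. As many as half or so of your reads could reach the 3′ adapter. Aligning them whole would lose most of those and shortchange any promoter that yields short products.

1. Scan the raw reads for your custom tail as it would appear in the read, and plot its starting position. Standard quality software may overlook it. If it is rare and almost all reads align intact, you can omit the recovery steps.

2. Remove adapter from the 3′ side alone and log the lengths. Align all reads end-to-end, whether or not they were trimmed.

3. Pass the failures through exact 5′-prefix matching, one base shorter each round, retiring reads as they match. Label an insert short only if adapter comes next, since miscalls and mispriming also interrupt matches.

4. Set the shortest prefix using 2G/4^k, the expected random hits for k bases in a genome of size G. Yeast gives about 1.4 at 12 nt and 0.006 at 16 nt. Begin at 16, tune with shuffled reads, and list anything shorter as tentative.

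5. Score first bases by strand, splitting each read equally among its best locations, and save unique-only scores as well. Keep full-length reads, confirmed short inserts and other prefixes apart, since they may arise at different loci.

6. Verify that the extra alignments roughly account for the adapter-containing reads of mappable length, and that they cluster at annotated starts.

7. For each promoter set and insert length, divide the set's fraction of mapped reads by its fraction of the genome. Even coverage gives 1. Include non-promoter regions, and repeat with unique reads, requiring adapter on the short ones.

Treat any excess of short inserts cautiously. Your random primers can land near the start of a long RNA, so a short insert does not prove a short transcript.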